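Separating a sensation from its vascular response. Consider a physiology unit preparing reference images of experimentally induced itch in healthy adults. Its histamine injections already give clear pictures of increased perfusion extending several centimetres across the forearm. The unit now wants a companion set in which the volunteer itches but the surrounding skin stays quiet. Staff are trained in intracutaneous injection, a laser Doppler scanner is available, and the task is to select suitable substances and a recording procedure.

Select the substance and its route together. An axon-reflex flare spreads through mechano-insensitive C-fibres, while itch can be signalled without them, and the label "non-histaminergic" does not tell you whether they will fire. Cowhage is the important example. On spicules it leaves little vasodilation, but its injected extract produces a painful response with a flare about an order of magnitude larger. The likely reason is access to deeper nerve endings. Reserve cowhage for spicules, and avoid injected chloroquine, which also flares and itches poorly.

The suitable injectables are β-alanine and low-dose BAM8-22. Each activates most mechanosensitive C-fibres and few, if any, mechano-insensitive ones. A small red patch after BAM8-22 can reflect mast-cell histamine release and is no reason to abandon it.

First, dissolve each agent in synthetic interstitial fluid at pH 7.4, using 8.9 mg/mL for β-alanine and 0.04 mg/mL for BAM8-22. Solutions meant for coating spicules are tenfold and a hundredfold more concentrated, respectively, and should not be substituted.

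Second, record a baseline scan of a field about 4.5 × 4.8 cm, with the scanner 30 cm away. Deliver 50 µL intracutaneously into the volar forearm, and rescan after 1.5 and 3.5 minutes. Obtain separate itch and pain scores on 0–10 scales at 10-second intervals for 6 minutes. Give each solution, including a vehicle control, its own site, and allow at least 10 minutes between injections.

Third, compute for both scans:

Area = number of pixels above baseline noise × area of one pixel.

Retain the greater value. Begin with about 1 cm² as the boundary for widespread flare, and calibrate it with vehicle and histamine sites, as a purely local reaction may run slightly over.

Finally, inspect individual trials for spreading flare or an itch peak under 1. These recommendations rest on limited work in healthy skin, so try each agent, dose and route in a pilot before labelling images, and revalidate for stronger doses, other regions or skin disease.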